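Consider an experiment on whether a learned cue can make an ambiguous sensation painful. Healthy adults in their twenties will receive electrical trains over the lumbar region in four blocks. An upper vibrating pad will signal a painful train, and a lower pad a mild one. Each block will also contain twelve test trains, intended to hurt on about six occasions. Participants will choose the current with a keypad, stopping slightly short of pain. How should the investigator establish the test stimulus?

The current is chosen by the participant in one setting and judged in quite another. Under these conditions, about nine of the twelve test trains will be called painful. A modest allowance does not prevent this: the excess occurs even when five pulses are calibrated, three are delivered, and calibration is repeated between blocks. Control over the stimulus is one candidate explanation, and the context of testing is another.

The stimulus must therefore be established in a pilot that reproduces the experiment. Deliver the final train by computer, with both cues, among the painful and mild conditioning trials. Calculate the fraction called painful for each cue and take the mean, which should be near one half. Do so after each recalibration, since chosen currents roughly double during a session.

Where the fraction is too high, the first adjustments to try are a two-pulse train or a lower calibration target. Both need a fresh pilot, and a lower target also requires checking that the painful conditioning train still hurts. Adopt the version that stays near one half across all four blocks.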